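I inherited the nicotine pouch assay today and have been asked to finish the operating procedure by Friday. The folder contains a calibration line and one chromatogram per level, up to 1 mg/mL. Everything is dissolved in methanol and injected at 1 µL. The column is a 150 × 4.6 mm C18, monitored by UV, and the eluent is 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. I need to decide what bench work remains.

The pairing of only 5 mM hexafluorophosphate with methanol samples is what catches my eye. That chaotropic anion supplies most of the retention, and each injection brings strong solvent, up to about 6 mM nicotine and none of the anion. Perhaps that disrupts the local equilibrium, though the explanation isn't settled. I would normally ignore a plug below 0.1% of the void volume, but here it can warp the peak differently every time. Single runs at each level tell me nothing about that.

I'll write in 20 mM salt for the aqueous component and use mobile phase as the final sample solvent if extraction permits. If the run drags, I'll warm the column or add acetonitrile. Should I be required to keep the original solutions, my fallback is 0.5 µL.

These numbers have a slim basis and may not transfer to our packing. I'll therefore overlay six injections at the top concentration under the final conditions, inspecting shoulders, width and tailing along with area. Once the shapes agree, I'll redo the calibration.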